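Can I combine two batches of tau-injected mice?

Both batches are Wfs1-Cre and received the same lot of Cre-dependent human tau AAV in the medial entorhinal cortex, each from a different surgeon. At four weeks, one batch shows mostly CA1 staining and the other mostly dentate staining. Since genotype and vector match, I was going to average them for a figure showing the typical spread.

Check injection depth before averaging, because matching genotypes do not guarantee matching destinations. At AP −4.85 and ML +3.45 mm, DV −3.3 gives CA1-selective spread, while DV −3.7 gives dentate spread with weaker CA1 labeling. That can happen without any failure of Cre specificity.

Have someone blind to the hippocampal staining locate every injection's center and ventral extent, then present dorsal and ventral placements separately. Pooling would blur two distinct patterns. The evidence is too sparse to set an exact cutoff, so calibrate both depths with a Cre-dependent reporter in your colony.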